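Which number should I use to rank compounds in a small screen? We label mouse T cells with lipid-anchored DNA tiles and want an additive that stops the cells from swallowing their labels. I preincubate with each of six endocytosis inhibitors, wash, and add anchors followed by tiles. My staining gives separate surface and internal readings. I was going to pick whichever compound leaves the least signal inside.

Check each compound's surface reading against vehicle before ranking anything. Expect it to drop along with the internal reading, because preincubation can weaken attachment even through lipid anchors. Your apparent winner might simply prevent labelling.

After background subtraction, express both readings as fractions of vehicle. Favour compounds that preserve the surface fraction while pushing the internal fraction far below it. That comparison is rough, so retest finalists against vehicle cells titrated to the same surface brightness. The evidence comes from another cell type, so confirm any binding loss at 4 °C.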